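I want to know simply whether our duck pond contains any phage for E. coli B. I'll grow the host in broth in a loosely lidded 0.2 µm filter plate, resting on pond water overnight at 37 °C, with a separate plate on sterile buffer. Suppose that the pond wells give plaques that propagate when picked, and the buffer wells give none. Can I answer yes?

Your cultures are small, vented and porous underneath, and liquid held like that can dwindle despite touching a reservoir. In these plates it probably evaporates, drains or both, and broth titres end up lower than under adhesive film. That may well happen to yours.

To mislead you, though, it needs a conclusion that depends on the size of the yield, or on finding nothing. Yours depends on finding something. Losing water cannot create a phage, propagation shows that the clearings come from something that replicates, and the clean buffer plate speaks against your host or medium as the source.

So yes, that result would show that the pond sample contains a phage for E. coli B. You could report it as it stands, with no need to repeat the run under another cover.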